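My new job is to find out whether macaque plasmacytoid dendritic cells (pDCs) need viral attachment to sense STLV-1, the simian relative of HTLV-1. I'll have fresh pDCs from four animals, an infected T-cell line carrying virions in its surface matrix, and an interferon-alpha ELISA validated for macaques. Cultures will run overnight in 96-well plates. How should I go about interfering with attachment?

Antibody cross-reactivity would normally come first, but the ELISA is already validated for this species. I'm more interested in the fact that whatever I add must compete for particles that are already wrapped in something.

Wrapping probably limits a competitor's access. If the competitor also has many binding sites, it may join the wrapping to the responding cell, so that a supposed blocker promotes adhesion.

My reflex would be heparin. Here it might link the line's matrix to the pDCs, pushing interferon upward and leading me to dismiss attachment as unnecessary.

With intact HTLV-1-infected cells, 50 U/mL heparin increases pDC contacts and interferon, and transmission doesn't measurably move. Even that rests on little evidence, so for STLV-1 it is only a suspicion. Still, I can't call heparin an inhibitor until I've seen it inhibit.

I'll first test contact dependence with supernatant and a 0.4 µm transwell. For blocking, I'll try the envelope's receptor-binding domain, which works in HTLV-1 co-culture, and verify that it reduces binding here. Heparin gets a separate titration that includes 50 U/mL. Using 20,000 cells of each type, I'll image conjugates at 4–5 hours and measure interferon at 20–24 hours, comparing within animals. If heparin promotes adhesion, both should rise while the response to a soluble TLR7 agonist holds steady. I'll make no inference about transmission without assaying it separately.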